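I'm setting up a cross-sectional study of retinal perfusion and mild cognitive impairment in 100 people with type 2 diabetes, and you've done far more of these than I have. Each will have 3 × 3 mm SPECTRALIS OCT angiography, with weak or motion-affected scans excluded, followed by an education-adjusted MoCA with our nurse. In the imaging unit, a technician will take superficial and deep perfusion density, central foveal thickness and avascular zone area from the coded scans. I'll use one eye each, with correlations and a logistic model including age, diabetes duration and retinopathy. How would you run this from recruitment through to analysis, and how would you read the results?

Recruitment should be consecutive, excluding dementia, previous stroke, glaucoma, dense cataract and macular oedema, and recording acuity, refraction or axial length, blood pressure and HbA1c. The eye selection rule, quality threshold, MoCA cut-off and primary measure, such as deep perfusion density, should be fixed beforehand.

One risk is that poor sight lowers MoCA scores through the drawing and naming items, mimicking a link with perfusion. This needs appreciable near blur, which should be uncommon with those exclusions and reading glasses. The scans can usually be taken undilated, but if drops are needed, the MoCA should come first. The nurse should not see the images.

A second risk is that cognitively impaired participants fixate less well and lose more scans. Losing a handful would probably weaken an association slightly, whereas losing a quarter, mostly impaired, would matter. Small scans with eye tracking and repeat attempts should keep losses modest, and testing everyone allows excluded and included participants to be compared. The technician should check segmentation and apply identical thresholding and projection removal throughout.

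Analysis should begin with correlations against the continuous MoCA score, followed by the logistic model with one retinal measure at a time. Roughly 30–50 impaired participants would just support that measure plus age, duration and simply coded retinopathy. Odds ratios are best given per standard deviation, with the other retinal measures treated as secondary.

The design is sound for its question. Lower perfusion density or a larger avascular zone accompanying lower scores after adjustment would indicate that retinal microvascular loss is associated with screen-defined cognitive impairment beyond those covariates. It would not establish causation or predict decline. With 100 people, correlations of roughly 0.28 or more are detectable with 80% power, so a null result would argue against a strong association while leaving a weak one open.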